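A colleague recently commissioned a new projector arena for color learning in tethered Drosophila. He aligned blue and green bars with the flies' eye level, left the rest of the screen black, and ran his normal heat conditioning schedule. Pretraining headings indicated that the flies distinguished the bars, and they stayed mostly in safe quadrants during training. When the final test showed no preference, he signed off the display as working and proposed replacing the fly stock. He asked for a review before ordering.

Approving a display because flies discriminate its patterns and avoid heat is common practice, but both checks can pass at elevations that yield no measurable memory. Eye level on black is such a position, so these sessions give little reason to blame the stock.

He should redraw the bars with centers at +20°. On a cylindrical screen of radius R, bars 20° high then extend from 0.176R to 0.577R above the eye. He should also measure and level each head as it will sit in the arena, since an upturned head lowers the bars in the frontal visual field.

A new apparatus may have a different optimum. He can locate it by testing different flies at each 10° step between −20° and +30°, comparing heat-off scores by Kruskal-Wallis, and confirming the choice in another batch. The score is (safe time − punished time)/total time.

If memory stays weak, he can low-pass filter training torque at 6 Hz and count spikes beyond three standard deviations from zero. The index (punished spike rate − safe spike rate)/overall rate tends to peak where memory does on black.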